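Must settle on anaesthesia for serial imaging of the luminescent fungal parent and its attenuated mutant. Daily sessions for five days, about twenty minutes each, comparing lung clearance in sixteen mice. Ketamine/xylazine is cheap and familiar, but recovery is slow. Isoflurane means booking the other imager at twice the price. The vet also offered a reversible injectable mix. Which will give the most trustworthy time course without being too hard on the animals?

I'd pay for isoflurane. Depth is consistent, mice recover within minutes, and five daily exposures disturb feeding and body temperature least. That matters for your comparison, because hours of cooling could favour an attenuated mutant if it is temperature sensitive.

1. Induce at 3 to 4% and maintain at 1.5 to 2%, adjusting to breathing. Keep the carrier gas the same throughout, since luciferase needs oxygen.

2. Use a 37°C stage, eye lubricant and a warmed recovery cage, and spot-check core temperature. Weigh daily and agree on stopping criteria with the vet, as mice with lung disease tolerate anaesthesia progressively less well.

3. For firefly luciferase, give 150 mg/kg D-luciferin intraperitoneally. Take an initial kinetic series to find the plateau, often at 10 to 20 minutes, then keep that delay fixed. Injecting a few minutes before induction shortens the time asleep.

4. Run four groups of four, mixing strains within each run, at the same time daily. Book about two hours, and use dividers so bright parent signals don't spill onto dim neighbours.

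5. Finish with lung CFU, because a signal falling to background doesn't establish clearance.

Isoflurane can itself affect lung inflammation, so match exposure between groups. Before committing, check that the other imager detects your mutant's weaker signal, then stay on that instrument.

If the booking is impossible, take the reversible mix, usually medetomidine, midazolam and fentanyl, at your vet's doses. Reversal gets mice moving quickly, but it adds injections and depresses breathing while they are under. Provide oxygen and warmth, reverse at a fixed time, and check afterwards for renewed sedation.

I'd reserve ketamine/xylazine for a single or terminal session. Given daily, its long recoveries, cooling and lost feeding could cost you animals, and repeating the experiment would probably outweigh the saving on imager fees.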